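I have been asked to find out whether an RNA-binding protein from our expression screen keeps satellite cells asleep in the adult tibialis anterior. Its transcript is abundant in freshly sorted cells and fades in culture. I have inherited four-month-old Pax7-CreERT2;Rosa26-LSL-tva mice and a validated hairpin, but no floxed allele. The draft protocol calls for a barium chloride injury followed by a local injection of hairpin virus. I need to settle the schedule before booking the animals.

The injury has to go, because it starts activation signaling within minutes and destroys the state I want to test. I see why it is there, since RCAS prefers dividing cells. But repeated intravenous doses can label enough satellite cells to score in untouched muscle.

I'll give tamoxifen, wait three days, and inject concentrated RCASBP(A) by tail vein on three consecutive days. Each stock will carry CMV-mCherry and a U6-driven hairpin, either targeting or scrambled. A few mice taken at 72 hours should have no red fibers. Three weeks after the last dose, I'll harvest the rest, fix immediately, and image mCherry and laminin with Pax7 or MyoD.

Red single cells in controls should be over 95% Pax7+ and under 5% MyoD+. If my protein maintains quiescence, knockdown should raise both their MyoD+ fraction and the ratio of red fibers to red single cells. That conclusion would cover labeled cells only.

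The evidence is thin and other labs' results are mixed, so I'll first measure what fraction of Pax7+ cells I can label. TVA-negative mice will show background, and EdU during dosing will reveal any bias toward dividing cells.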